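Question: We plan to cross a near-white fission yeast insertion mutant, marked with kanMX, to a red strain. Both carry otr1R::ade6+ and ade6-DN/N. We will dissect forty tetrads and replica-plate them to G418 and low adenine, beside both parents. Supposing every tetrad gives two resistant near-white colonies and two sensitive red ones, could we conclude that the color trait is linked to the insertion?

Best answer: Segregation of the reporter would be the usual worry, but both parents carry it.

You are scoring an indirect sign, and such signs can mislead when their intensity is taken for the severity of a defect. Here, clr4∆, which lacks H3K9 methylation, is faint pink to nearly white with ade6-m210 but can be distinctly pink with ade6-DN/N. The reason is unknown and labs' results are mixed, so anyone seeking complete heterochromatin loss should check their own clr4∆ and pick its shade. Whiter colonies may have chaperone, transcription or pigment defects.

Your question, though, is only whether two traits are inherited together. Whichever process makes your mutant pale, forty tetrads without a recombinant would put the determinant close to the marker. Dissect and score as planned, and if you get that pattern, report that the near-white trait is tightly linked to the insertion.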